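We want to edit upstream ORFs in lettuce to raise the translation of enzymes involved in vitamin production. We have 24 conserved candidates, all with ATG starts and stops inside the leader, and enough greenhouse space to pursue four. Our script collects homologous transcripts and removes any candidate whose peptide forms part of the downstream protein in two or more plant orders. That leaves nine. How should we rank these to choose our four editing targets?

Go back to all 24 before ranking. Your script may have removed good targets, because genes with working regulatory uORFs can also produce splice variants that join the uORF to the enzyme. Such forms can make up about a quarter of homologous transcripts and turn up in distant orders. You need to know how frequent they are.

1. Query RefSeq transcripts with each uORF using tBLASTx, accepting E-values up to 2000. Retain transcripts whose largest ORF matches the enzyme in frame at E below 0.1.
2. Label a transcript fused if the uORF match falls within that largest ORF, whatever the frame. Label the rest separate.
3. Compute fused / (fused + separate). Leave candidates with fewer than ten transcripts unscored.
4. Run known plant regulatory uORFs through the same database release. Confirm that a cutoff of 0.3 keeps them, then set aside candidates at or above it.
5. Require the same peptide region in at least three orders. With one sequence per order, look for median pairwise Ka/Ks below 0.5, remembering that enzyme segments are constrained too.
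6. Examine protein records and splice annotations. Mark survivors with widespread fusions as ambiguous, but include them in testing. A score of 0.26 should not cost a candidate its place.
7. In protoplasts, compare each native leader with one whose conserved region is frameshifted and returned to frame before the stop. Normalize reporter activity to a co-transfected control, then divide by normalized reporter mRNA.

Choose your four from those with reproducibly higher mutant translation, weighing each enzyme's importance in the pathway. Keep negatives in reserve, as repression may need a metabolite or stress. Before designing guides, check the lettuce isoforms, since an edit could also alter an enzyme made from a fused transcript.

The cutoff has no measured error rates, and evidence close to it rests on one family. Let the reporter results decide who gets greenhouse space.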